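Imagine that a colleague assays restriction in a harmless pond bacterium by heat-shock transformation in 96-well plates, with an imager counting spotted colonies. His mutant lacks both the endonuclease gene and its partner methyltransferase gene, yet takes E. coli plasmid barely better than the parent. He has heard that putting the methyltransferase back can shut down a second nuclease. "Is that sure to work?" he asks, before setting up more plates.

No, although it is the first thing to try if a second barrier shows up. In Pectobacterium carotovorum RC5297, the methyltransferase silences a methylation-dependent endonuclease, and restoring it improves transformation with E. coli plasmid roughly a hundredfold. That arrangement has not been established in other strains.

His plates cannot yet distinguish weak restriction from a replacement barrier. He should give the mutant equal quantities of plasmid from three hosts: itself, the parent and E. coli, with independent preparations of each. Comparable counts would mean that his first comparison is probably sound for this plasmid. Failure of E. coli plasmid alone could also reflect another restriction–modification system. A clear lead for self-derived over parental plasmid suggests methylation-dependent restriction.

If there is a barrier, he should express the methyltransferase while growing the cells for heat shock, with empty-vector cells in neighbouring wells. Repression will lift counts for methylated plasmid, while self-derived plasmid succeeds in both. He should then measure the original system with an endonuclease-only mutant, dividing its efficiency with E. coli plasmid by the parent's.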